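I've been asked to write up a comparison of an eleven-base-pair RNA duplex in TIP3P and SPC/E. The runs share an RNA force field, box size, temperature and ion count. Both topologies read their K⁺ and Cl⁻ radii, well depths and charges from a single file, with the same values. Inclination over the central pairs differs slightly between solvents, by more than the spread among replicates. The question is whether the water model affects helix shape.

I would hesitate if each water had brought its own ion parameters, since a more strongly binding potassium can raise inclination and pass for a hydration effect. Here, though, both topologies use the same ion values, so there is nothing to exchange. Water is the only input that changed, and any shift in ion binding is itself a consequence of that change.

I'll go ahead with the direct comparison, report the inclination difference with its replicate uncertainty, and attribute it to the water model under this force field and ion set.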